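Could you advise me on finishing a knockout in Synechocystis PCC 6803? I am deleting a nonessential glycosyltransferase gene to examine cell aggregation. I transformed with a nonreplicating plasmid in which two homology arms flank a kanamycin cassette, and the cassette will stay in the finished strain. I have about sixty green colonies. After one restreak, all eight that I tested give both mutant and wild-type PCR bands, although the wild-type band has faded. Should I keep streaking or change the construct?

Keep streaking on kanamycin, and leave the construct as it is. Mixed bands are normal at this stage because each cell carries many chromosomes, and recombination initially changes only one or a few.

Take three independent colonies through successive single-colony streaks, raising the kanamycin concentration gradually. Test each passage with primers flanking the locus. Once the wild-type band disappears, confirm its absence with primers inside the deleted region, using the parent as a positive control. Sequence the junctions, then grow the clones without antibiotic and check that the wild-type band does not return.

Persistent mixed bands would call for a redesign if you were making a markerless edit with inducible Cas9. In that case, cutting must eliminate roughly twenty wild-type copies without killing cells before induction, which calls for a strong promoter and a tight switch, such as Ptrc with its leader and riboswitch B. Your retained cassette lets the antibiotic drive segregation. You have no nuclease to tune and no replicating vector to cure, so ordinary passaging is appropriate.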